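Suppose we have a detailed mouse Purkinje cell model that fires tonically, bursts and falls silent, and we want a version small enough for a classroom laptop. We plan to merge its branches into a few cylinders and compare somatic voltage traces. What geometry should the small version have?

Insert one long, thin, active compartment between soma and dendrites, and refit potassium accumulation. Conserving axial resistance turns n parallel branches of length l and radius r into one cylinder of radius r√n, so total length falls from nl to l. Shortening removes tonic firing in a rat Purkinje model and can remove neocortical pyramidal bursting. The two changes restore the rat pattern, whereas added load fails. Transfer to mouse is the assumed step, so check every mode against your full model. Tune length at your axial resistivity, searching both directions if bursting disappears.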